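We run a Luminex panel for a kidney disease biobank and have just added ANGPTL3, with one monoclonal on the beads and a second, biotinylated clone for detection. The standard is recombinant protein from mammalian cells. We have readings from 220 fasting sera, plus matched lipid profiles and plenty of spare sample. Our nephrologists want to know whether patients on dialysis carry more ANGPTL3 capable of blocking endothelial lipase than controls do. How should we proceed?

Add a separate bead assay that uses the same clone on both sides. Only trimerised ANGPTL3 inhibits endothelial lipase, and although your standard is mostly trimer, most ANGPTL3 in serum seems to be full-length monomer. Two different clones count that monomer on beads just as they would on a plate, probably inflating the active pool more than twofold. A difference between your groups could lie entirely in inactive protein.

1. Choose an N-terminal monoclonal, since that domain stays trimeric and active after cleavage. Couple some to beads and biotinylate some for detection with streptavidin-phycoerythrin. A monomer held by its only epitope cannot bind the detector. Keep this assay in separate wells from the total assay, whose detector would light up captured monomers.
2. Build the curve from wild-type protein with trimer content established by mass photometry or blue native PAGE. For intact trimer, 190 ng/mL is 1 nM.
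3. Pass a serum pool through Superdex 200, reading trimer, total and ANGPTL3/8 in each fraction. Trimer should peak once and early, just ahead of ANGPTL3/8. Total should show a bigger, overlapping monomer peak and possibly late C-terminal fragments.
4. Fractionate two more portions, one supplemented with wild type and one with L124A, which trimerises poorly. Accept the clone if only wild type appreciably increases trimer signal, while L124A enlarges the second total peak.
5. Confirm monomer with immunoprecipitation and blue native PAGE, because it elutes misleadingly early.
6. Run purified ANGPTL3/8, which carries two ANGPTL3 chains. If it registers, subtract its contribution or replace the clone.
7. Compare the groups on trimer concentration, presenting total, ANGPTL3/8 and the trimer-to-total mass ratio too.

That ratio matters because the evidence for monomer predominance comes from few healthy donors and may not carry over to dialysis. Inactivity is inferred from mutant proteins. Your readout will include larger oligomers and will not give percentage inhibition in vivo.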